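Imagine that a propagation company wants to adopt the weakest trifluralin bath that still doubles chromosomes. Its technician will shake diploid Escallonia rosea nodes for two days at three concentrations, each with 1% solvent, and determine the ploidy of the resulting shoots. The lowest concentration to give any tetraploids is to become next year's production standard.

Question 1. How could this rule select an ineffective bath?

Answer. E. rosea shaken with solvent alone yields occasional tetraploids and mixoploids, so finding a few doesn't demonstrate drug activity.

Question 2. What should the technician add?

Answer. She needs trifluralin-free jars with matching solvent and handling. She should randomize one stock across all jars, aim for about 60 surviving controls and test one shoot per survivor.

Question 3. Which concentration should become the standard?

Answer. Subtract the control's tetraploid percentage from each bath's, with confidence intervals. Adopt the lowest concentration showing a clear excess large enough for production.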